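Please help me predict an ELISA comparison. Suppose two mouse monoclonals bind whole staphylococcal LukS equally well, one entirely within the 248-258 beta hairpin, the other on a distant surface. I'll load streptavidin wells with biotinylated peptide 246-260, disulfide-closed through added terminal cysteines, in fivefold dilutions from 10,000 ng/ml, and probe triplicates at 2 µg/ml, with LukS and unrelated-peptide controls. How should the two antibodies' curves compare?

If I imagine this failing with good controls, I see both antibodies binding LukS, neither binding the unrelated peptide, and both staying flat on the test peptide. The step those controls cannot see is whether the captured peptide presents the hairpin properly.

Could it have the wrong shape? A short peptide is floppier than the same stretch in a protein, but this one contains the whole epitope, has two flanking residues on each side, and is closed where the strands should meet. That favours the native turn. At 2 µg/ml, roughly 13 nM, with bivalent binding to a dense surface, a good antibody could lose considerable affinity and still give a strong signal. Near-total loss seems unlikely.

Could streptavidin hide it? With a terminal biotin, especially on a spacer, the turn lies away from the attachment point, so I'd expect at most a modest reduction. Excess peptide is washed away before probing, so it should not compete for antibody.

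I therefore expect clearly separated curves. The hairpin antibody should give a strong, saturable signal. The top concentration is roughly 4 µM peptide, above ordinary well capacity, so the first few dilutions should form a plateau before falling towards background, roughly in the tens of ng/ml or below, depending on the plate. That midpoint mainly reflects peptide loading and should not be read as affinity. The distant-site antibody should remain at the unrelated-peptide background throughout, while both bind whole LukS similarly.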